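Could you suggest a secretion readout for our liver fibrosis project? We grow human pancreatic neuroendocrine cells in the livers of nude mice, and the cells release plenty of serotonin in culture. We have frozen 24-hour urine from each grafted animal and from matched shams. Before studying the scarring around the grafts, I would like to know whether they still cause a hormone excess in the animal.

Tumor serotonin reaches urine partly unchanged and partly as metabolites, including 5-HIAA and, in mice, a glucuronide. The clinical marker, 5-HIAA, captures only one route and can look normal in mice despite real excess.

I would therefore quantify unconjugated serotonin by electrochemical HPLC, measure creatinine in the same urine, and compare ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] between grafted and sham animals. Findings vary among laboratories, and this approach comes from a different tumor model, so run both analytes on a subset before choosing. Do not declare the grafts inactive on 5-HIAA alone.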